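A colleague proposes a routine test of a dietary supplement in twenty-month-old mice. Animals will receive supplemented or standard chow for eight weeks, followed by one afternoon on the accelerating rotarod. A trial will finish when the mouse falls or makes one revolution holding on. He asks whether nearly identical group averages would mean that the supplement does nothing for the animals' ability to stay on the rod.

Time on a rotarod has two components, one before the first passive revolution and one after it, and groups can differ mainly in the second. Matching averages under this plan would therefore leave part of his question unanswered. Such a late difference is known in young adult Myt1l+/- mice on C57BL/6N, although whether diet produces one in old mice needs checking.

I recommend two test days, each with three trials spaced at least an hour apart. He should mark the first full revolution, let the trial run to a fall or 300 seconds, and write down the final time and revolution count. Where a mouse never goes around, he should enter zero revolutions and use the final time twice.

If the diets separate equally on both times, the effect precedes clinging. If they separate only on falls, his original rule would have missed it. Calling the early phase unchanged also requires a confidence interval that excludes a meaningful difference.

Later falls would not by themselves demonstrate better coordination. He should compare same-sex animals of similar weight and, if the benefit remains, proceed to grip and beam testing.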